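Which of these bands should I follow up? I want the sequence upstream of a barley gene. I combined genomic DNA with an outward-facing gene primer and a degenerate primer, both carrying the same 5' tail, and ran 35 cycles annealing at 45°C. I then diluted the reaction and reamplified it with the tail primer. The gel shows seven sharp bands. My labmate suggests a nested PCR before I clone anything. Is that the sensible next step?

Yes, do the nested PCR, and treat all seven bands as unidentified until then.

Sharp bands from tailed primers like yours can usually be trusted when the first round consists of stringent linear copying followed by just one to three cycles in which a highly degenerate primer can bind. A real flank needs one inefficient priming by that primer, whereas an unrelated fragment needs two, and so brief an opportunity seldom allows both.

Your program annealed at 45°C for all 35 cycles. The degenerate primer had ample opportunity to prime at both ends of unrelated fragments, which could then multiply exponentially. They carry the tail, so they reamplify and can look as sharp as the flank you want.

Design a second gene primer, without the tail, closer to the unknown DNA. Use it with the tail primer on diluted first-round product, alongside a reaction containing only the tail primer. Clone bands that depend on the nested primer, and accept those whose reads continue through the expected barley sequence beyond it before entering new DNA.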